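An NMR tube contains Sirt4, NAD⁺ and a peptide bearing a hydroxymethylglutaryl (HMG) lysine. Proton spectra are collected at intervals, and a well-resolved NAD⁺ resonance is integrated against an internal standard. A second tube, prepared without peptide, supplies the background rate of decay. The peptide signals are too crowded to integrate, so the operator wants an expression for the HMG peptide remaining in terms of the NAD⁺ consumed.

Consumed NAD⁺ has three fates: background breakdown, B; deacylation, P; and peptide-stimulated hydrolysis, H. The last is possible because NAD⁺ is cleaved before the acyl group is removed, even with a good substrate.

The sample loses B + P + H, while the reference loses only B. Their difference is therefore

D = P + H.

Defining f = P / D gives

P = fD, and remaining substrate = S₀ − fD,

where S₀ is the starting peptide concentration. For acetyl peptide, H is negligible and f approaches 1. For HMG peptide, expect f near 0.4, so equating D with P inflates product roughly 2.5-fold.

The NAD⁺ resonance cannot separate P from H. To obtain P, withdraw aliquots at the first and last time points, add an equal volume of 0.5% trifluoroacetic acid, and quantify both peptide forms by HPLC against standards. Confirm that their changes balance, then divide P by D for that interval. Check an intermediate time before converting the whole curve. Support for 0.4 is slight, so it serves only until this calibration is done.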